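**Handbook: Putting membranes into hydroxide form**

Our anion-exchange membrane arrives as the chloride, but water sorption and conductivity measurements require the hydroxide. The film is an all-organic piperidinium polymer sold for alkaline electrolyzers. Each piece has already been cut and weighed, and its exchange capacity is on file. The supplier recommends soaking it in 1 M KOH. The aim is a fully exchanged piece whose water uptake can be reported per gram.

1. **Check what the material contains.** Strong base is a concern when it can remove structural metal. Co2Cl2(bbta), for example, can yield Co(OH)2 in KOH, so we give it three day-long soaks in 1 M aqueous ammonia at room temperature, each at 1 mL per mg. Experience with that framework is mixed across labs, so check its purity by diffraction. This membrane is entirely organic and made for alkali, so follow the supplier's advice.

2. **Immerse the piece in excess 1 M KOH at room temperature.** The high hydroxide concentration displaces chloride from the fixed positive charges. Cap the bottle to keep out carbon dioxide.

3. **Renew the bath during the recommended soaking period.** Removing released chloride drives the exchange toward completion.

4. **Test a portion of the last bath.** Acidify it with dilute nitric acid and add silver nitrate. Cloudiness beyond that of a fresh KOH blank calls for another soak.

5. **Rinse with degassed water under nitrogen, and measure promptly.** Leftover KOH adds mass and conductivity, while air converts hydroxide into carbonate.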